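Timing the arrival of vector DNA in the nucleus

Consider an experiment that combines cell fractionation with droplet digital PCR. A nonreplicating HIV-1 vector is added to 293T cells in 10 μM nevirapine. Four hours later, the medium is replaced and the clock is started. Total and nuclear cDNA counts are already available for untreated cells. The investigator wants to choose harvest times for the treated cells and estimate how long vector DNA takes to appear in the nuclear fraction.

Plan for total cDNA to stay level or creep upward for several hours. Although nevirapine binds reversibly, synthesis in cells can remain suppressed after the medium is replaced. A clock started at that moment would count recovery time as part of nuclear arrival.

Establish recovery in unfractionated cells first:

1. Prepare untreated, pulsed and continuously treated cultures, changing the medium in all three. The last reveals leakage through the block.
2. Count early and late products at drug removal, hourly thereafter and the next day. Late products will probably suffer more, and the final sample separates delay from permanent loss.
3. Divide all counts per cell by one untreated reference value. Scaling each curve to its own maximum conceals a shortfall.
4. Compare the slope after removal with the untreated culture's initial slope.

Accept the medium change as time zero only if synthesis resumes promptly. The evidence for slow recovery is narrow, covering high-dose nevirapine removed by medium exchange, and its cause is unknown. A shorter pulse or thorough washing may help, which the same comparison will reveal.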